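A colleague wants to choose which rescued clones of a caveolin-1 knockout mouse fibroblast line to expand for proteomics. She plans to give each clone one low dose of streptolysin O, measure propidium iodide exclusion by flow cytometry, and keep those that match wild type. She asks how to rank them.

The natural choice is to rank by the percentage below the valley between peaks, but that could promote unrescued clones. It accepts cells whose dim peak has slid right, and the odds are that these remain partly leaky.

She should test several doses, since a low one can hide differences. Because labs disagree on this effect, she should also overlay her own histograms and score them at both the valley and the top edge of the no-toxin population. If the latter reproducibly separates clones that the valley lumps together, she should rank with it.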